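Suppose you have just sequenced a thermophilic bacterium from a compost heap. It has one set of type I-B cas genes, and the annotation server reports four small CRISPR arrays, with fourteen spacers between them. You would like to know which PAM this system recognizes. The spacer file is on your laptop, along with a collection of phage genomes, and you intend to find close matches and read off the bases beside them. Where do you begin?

Begin by lining the spacers up against each other, first by one end and then by the other. With so few repeat copies, software can assign part of the repeat to every spacer. About three quarters of those bases will mismatch a true target, so your filter discards real hits. At the 5′ end, they also cover the PAM's position, so your flanks miss it. If several consecutive terminal columns are nearly invariant, give that block back to the repeat, cutting where variation starts. Leave a lone conserved base alone. Then search.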